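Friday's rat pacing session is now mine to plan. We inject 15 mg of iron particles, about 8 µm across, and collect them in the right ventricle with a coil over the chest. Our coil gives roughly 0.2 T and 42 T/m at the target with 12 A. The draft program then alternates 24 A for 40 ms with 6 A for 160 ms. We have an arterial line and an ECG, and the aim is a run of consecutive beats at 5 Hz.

First I must replace that 6 A with zero and leave it there for the full 160 ms. The draft would retain iron well and hardly pace at all. The likely explanation is that each beat needs a fresh collision, and iron that never leaves the wall cannot collide with it. I cannot count on a taller peak to compensate, and a brief dip to zero is also too little.

My sequence will be a steady 12 A through injection and for another 45 seconds, followed by square 24 A pulses lasting 40 ms, five times a second. Beforehand I will verify that the measured current dies away and that the core keeps little magnetism.

I will score capture from the arterial line, as the ECG will carry pulse artifacts. I expect perhaps 4–20 seconds before it fades, probably through washout, which is the price of releasing the iron.

Evidence for the exact timing is thin. If the team tries the draft and gets nothing, I will switch to my settings without reinjecting. Capture then would place the fault in the waveform.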